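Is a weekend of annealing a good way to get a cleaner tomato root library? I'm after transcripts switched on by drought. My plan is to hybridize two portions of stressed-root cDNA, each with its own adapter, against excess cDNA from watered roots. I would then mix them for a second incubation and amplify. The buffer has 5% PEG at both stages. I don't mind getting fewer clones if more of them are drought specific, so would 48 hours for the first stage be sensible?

Most people would simply extend the first incubation and expect a smaller, purer library. You could get none. In embryonic stem cell cDNA, going past about 18 hours with PEG fixed at 5% leaves nothing amplifiable, whereas raising it to 15% for the second hybridization allows amplification even after 45 hours and improves enrichment.

That time limit isn't established for tomato roots, so try the increase with a control. Pool your portions without denaturing again and divide the pool in two. Bring one half to 15% PEG, which takes 1.25 µl of 55% stock for 5 µl. Add the same volume to the other half while keeping it at 5%. Anneal both for 24 hours, process them identically, and compare yield and enrichment of a known drought-specific transcript.

Why would PEG help? Probably long annealing leaves few single strands, and crowding helps those find partners. It could instead be making up for heat damage to the template. Your choice is the same under either explanation: run both halves and clone the one that amplifies with better enrichment.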